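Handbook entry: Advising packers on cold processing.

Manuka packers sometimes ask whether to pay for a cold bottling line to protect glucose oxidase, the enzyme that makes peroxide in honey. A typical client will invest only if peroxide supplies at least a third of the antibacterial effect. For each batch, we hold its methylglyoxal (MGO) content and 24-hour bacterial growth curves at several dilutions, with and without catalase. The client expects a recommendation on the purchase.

1. Before advising, test MGO-matched artificial honey at identical dilutions, with and without catalase. Catalase can also weaken MGO inhibition, making peroxide seem worth protecting.

2. Measure delays to 10% of untreated maximum density against corresponding broth controls, because manuka mainly extends lag.

3. Bracket the peroxide share between (P − R)/D and P/D. Here D is honey's delay without catalase, and P and R are the hours catalase recovers in real and artificial honey, respectively.

4. Recommend buying only if the lower estimate reaches one third and direct measurements confirm peroxide production, since this adjustment is unvalidated.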